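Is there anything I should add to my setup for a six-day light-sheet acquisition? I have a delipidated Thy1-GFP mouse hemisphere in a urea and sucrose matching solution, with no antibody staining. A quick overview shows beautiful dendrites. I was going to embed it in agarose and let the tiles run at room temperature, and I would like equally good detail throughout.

Yes, add EDTP (Quadrol) at 1% by weight. Even in a compatible medium, GFP bleaches and fades on standing, making later tiles look sparsely labeled. EDTP slows both losses and can brighten cleared tissue by somewhat under half. Equilibrate the hemisphere in the supplemented solution in darkness, embed in 2% agarose made with it, and fill the chamber with it to prevent washout. Recheck the refractive index and keep the laser low. Support for week-long protection is mostly qualitative, so pilot a spare slice and revisit tile one afterward.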